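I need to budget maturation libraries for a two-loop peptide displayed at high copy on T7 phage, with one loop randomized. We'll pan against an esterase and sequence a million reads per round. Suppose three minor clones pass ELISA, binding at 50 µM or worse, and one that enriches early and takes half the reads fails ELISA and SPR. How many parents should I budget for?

Sampling noise is the usual worry with read counts, but it can't produce half of a million reads. What matters more is that my tally depends on tests that even the winners barely pass. A slightly weaker performer would sink into background, as fly gut stem cells do with a Notch reporter that only shows their strongly signalling neighbours.

High-copy panning may retain binding that my assays miss, so counting only positives could leave the most improvable clone unfunded.

On p8, such a dominant, assay-negative clone can be the best parent, improved there before moving to p3. For T7 I can only suspect it. I'll budget for two parents, this clone and the best confirmed binder. I'll include competition by the confirmed peptide and two rounds of selection on single-position NNK variants, with and without esterase. If recovery and preferences depend on target, I'll randomize the untouched loop at high copy, keeping the first fixed, and lower the valency only after binding improves.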